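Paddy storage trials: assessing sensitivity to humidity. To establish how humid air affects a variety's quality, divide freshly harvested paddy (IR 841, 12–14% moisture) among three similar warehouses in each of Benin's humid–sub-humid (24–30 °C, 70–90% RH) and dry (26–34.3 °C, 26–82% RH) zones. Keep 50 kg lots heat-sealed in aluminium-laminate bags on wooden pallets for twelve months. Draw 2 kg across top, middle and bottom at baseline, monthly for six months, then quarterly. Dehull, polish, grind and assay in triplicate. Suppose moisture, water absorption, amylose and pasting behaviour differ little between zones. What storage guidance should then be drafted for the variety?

Heat-sealed aluminium laminate passes almost no water vapour, so the grain's own moisture sets the humidity inside each bag. Provided bags are promptly resealed, sampling admits very little water relative to 50 kg of paddy. Grain in both zones therefore experiences much the same humidity, although temperatures differ.

Similar results would support only the advice that IR 841, dried to 12–14% moisture and kept sealed, stores comparably in either zone. Check changes from baseline before recommending twelve months. The guidance should not call the variety tolerant of humid air, since it was shielded from it. To assess that, add lots in woven polypropylene or jute sacks to the same warehouses.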